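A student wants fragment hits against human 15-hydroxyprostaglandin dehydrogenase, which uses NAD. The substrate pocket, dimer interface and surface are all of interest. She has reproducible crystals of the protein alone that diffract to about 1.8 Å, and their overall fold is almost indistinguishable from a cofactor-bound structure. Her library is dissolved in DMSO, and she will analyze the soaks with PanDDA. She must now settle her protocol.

Co-crystallize the enzyme with saturating NAD and screen those crystals.

**1. Why should she set aside good apo crystals when hits anywhere would do?**

PanDDA flags departures from the average density across crystals. Loops that normally grip NAD may vary in its absence, overwhelming the search with events that are not ligands. Resolution and overall fold say little about this local disorder. Filling the cofactor pocket costs little, because its ligands would probably be unselective. Apo screening makes sense if she needs that pocket or a pilot shows a clean background, and clustering datasets by conformation may then help.

**2. How should she prepare the crystals?**

She should compare both structures around the NAD site for missing residues, weak density and high B-factors. If NAD orders the region, or she cannot tell, she should use it. A starting recipe is 5 mM NAD with 20 mg/ml protein, mixed before setting drops. Waiting 15–30 minutes on ice is only a precaution. Occupancy, estimated as L/(L + Kd) for free NAD concentration L in the drop, should exceed 95%. Substrates and inhibitors stay out so their pockets remain open.

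**3. How will she know that the screen is trustworthy?**

She can start from soaks of 100 mM fragment and 10% DMSO for 24 hours. A mock soak should first confirm that NAD density and loop order survive, and she should add NAD to the soak if occupancy drops. Next comes a PanDDA pilot with about 40 solvent-only crystals and some fragment soaks. If events recur on the same loops, she should complete the ground-state model, including partly ordered termini, and change the protein state if they persist. Leftover density beside convincing ligands deserves inspection, since fragments can stabilize real alternative conformations.

The pilot matters because the evidence for this approach is slim and promises no particular hit rate. Weak hits may rest mainly on event maps, and inhibition needs a separate assay.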